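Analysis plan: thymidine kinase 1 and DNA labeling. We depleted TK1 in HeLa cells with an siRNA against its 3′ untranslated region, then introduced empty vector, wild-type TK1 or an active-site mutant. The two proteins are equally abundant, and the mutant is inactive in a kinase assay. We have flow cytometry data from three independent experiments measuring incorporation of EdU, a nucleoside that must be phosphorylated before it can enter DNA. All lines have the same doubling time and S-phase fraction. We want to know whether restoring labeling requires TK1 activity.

We will compare wild type directly with the one mutant.

A failed rescue is ambiguous when a protein could produce the phenotype by binding partners, as it might for migration or transcription. The substitution could then have disrupted binding along with catalysis, and variants inactivated by other routes would be needed. Here, the readout follows the enzyme's own substrate, which cannot enter DNA without being phosphorylated. The lines also replicate alike, so a difference in proliferation cannot explain a difference in labeling. Further mutants are unnecessary.

1. Gate single cells, and select mid-S phase by DNA content.
2. Calculate median EdU fluorescence for each sample.
3. Within each experiment, calculate fractional rescue as (mutant − vector) / (wild type − vector).
4. Report all three values and their mean, treating the experiment as the unit of replication.

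If wild type restores labeling and the mutant stays near the vector level, we will conclude that restoring EdU incorporation requires the catalytic activity of TK1.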